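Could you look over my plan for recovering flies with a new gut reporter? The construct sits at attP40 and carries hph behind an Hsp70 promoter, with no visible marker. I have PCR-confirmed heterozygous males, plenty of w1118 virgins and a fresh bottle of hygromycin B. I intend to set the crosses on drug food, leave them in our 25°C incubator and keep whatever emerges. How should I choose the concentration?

Choose it together with a heat shock treatment. Basal Hsp70 expression can support G418, puromycin or blasticidin selection yet leave hph carriers unprotected. Your plan could therefore kill the flies you want, and reducing the dose would risk admitting non-carriers.

Set up three pairs per vial at 25°C. After 24 hours, stand the vials in a 37°C water bath for 30 minutes, submerged three-quarters so that the brood warms while the parents have a refuge. Return them to 25°C, repeat on days 3, 5 and 7, and then remove the parents. Count emerging adults through day 21.

Run both your cross and plain w1118 over a dose series that includes vehicle, heated and unheated, with four vials per condition. Divide each drug count by the vehicle count from the same heat treatment. Take the lowest dose that eliminates w1118 while leaving your cross near 50%, and confirm by PCR that survivors are carriers.

The hygromycin evidence covers only one cassette at one site, so your unheated vials will show how much induction matters for this insertion.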